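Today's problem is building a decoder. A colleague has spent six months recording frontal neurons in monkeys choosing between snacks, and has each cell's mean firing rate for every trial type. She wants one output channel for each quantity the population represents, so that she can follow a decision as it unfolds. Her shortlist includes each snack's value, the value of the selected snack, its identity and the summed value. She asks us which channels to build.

Whatever we leave off her list will never be decoded, so completeness matters most.

We can identify good candidates geometrically. Centre every response and candidate, scale to length one, and include flipped responses for negative tuning. Having checked that clusters exceed those in category-free data, let spherical k-means produce partitions U at several cluster counts. Let the nearest signed candidate produce a partition V for each subset. Now take their mutual information, subtract its chance expectation, and divide by the larger entropy minus that same expectation. That is adjusted mutual information.

Why not just build the highest-scoring set? Selected value correlates with the snack values, and six months of changing tastes widen every cluster. Neighbours probably merge, and the chance correction charges for each addition. She might lose about half her channels, although that figure is poorly established.

So fix the channel count first, from prior evidence or by adding regressors while each explains at least 5% more responses. Fill those slots with the best-scoring subset of that size. Finally, simulate known signals with her correlations, noise and drift, and see whether they all come back.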